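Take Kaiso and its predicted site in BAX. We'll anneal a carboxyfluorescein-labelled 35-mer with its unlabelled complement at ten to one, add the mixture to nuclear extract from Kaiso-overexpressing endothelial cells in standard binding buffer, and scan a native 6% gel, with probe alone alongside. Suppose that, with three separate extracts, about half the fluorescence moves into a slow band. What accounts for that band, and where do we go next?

I'll start by counting strands. With ten labelled strands per unlabelled complement, the complement runs out after one has paired. At most 10% of the fluorescence is in duplex, and at least 90% remains in the unpartnered strand.

Yet about 50% shifts. Even if every duplex were bound, it could supply only ten of those fifty percentage points, so roughly four fifths or more of the band must come from the excess strand. Binding can change fluorescein's brightness, but the duplex would need to brighten about ninefold to match the free signal, which is implausible.

Kaiso's zinc fingers recognize double-stranded sites. Nuclear extract, meanwhile, contains abundant single-strand binders such as RPA and hnRNPs, and a 35-mer is long enough to bind RPA tightly. Could proteins be gripping the dye instead? Capturing half the probe through one small fluorescein seems much less likely than binding 35 exposed nucleotides. Nonspecific duplex binders face the same 10% ceiling as Kaiso.

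I therefore read the band as mostly labelled single strand bound by other nuclear proteins. A minor Kaiso complex could be hidden there, but three extracts would simply reproduce the same artefact. Next I would reanneal at 1:1 or with a slight excess of unlabelled complement, confirm or gel-purify the duplex, and run the labelled strand alone with extract, expecting it to reproduce this band. With clean duplex and poly(dI-dC), I would then test unlabelled wild-type versus mutant competitors and a Kaiso antibody supershift, using methylated probe if the predicted site depends on CpG methylation.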